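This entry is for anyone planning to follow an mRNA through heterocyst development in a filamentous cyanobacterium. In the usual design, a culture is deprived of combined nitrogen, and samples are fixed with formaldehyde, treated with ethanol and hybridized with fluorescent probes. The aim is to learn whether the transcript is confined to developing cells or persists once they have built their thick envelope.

1. Schedule samples at 8–20 hours, near 24 hours and near 48 hours, and collect them all even if one is blank. In Anabaena PCC 7120, heterocyst cox2 signal lasts until about 20 hours, is absent at 24 and is back at 48. A series ending after one day misses usable mature cells.

2. Treat the first run as a pilot for any other transcript, strain or protocol. You cannot rely on the same hours or on uninterrupted labeling. Add intermediate samples if the time of recovery matters.

3. Give every fixed sample the same treatment in 70% ethanol: one hour at room temperature, 3–5 hours at 4°C, and one more hour at room temperature. Uniform handling keeps the times comparable. For cox2 in PCC 7120, this gives labeling before and after the gap, although the gap remains.

4. Assign stages without looking at the probe channel. Reduced chlorophyll fluorescence indicates a probable proheterocyst, and a mature heterocyst also shows a thick envelope in brightfield. Late cox2 positives include cells that look fully mature, so calling them all new proheterocysts discards the cells you came to study.

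5. Split samples taken from one culture at about 16, 24 and 48 hours among the target probe, a ribosomal RNA probe and no probe. Ribosomal RNA is present in both cell types and tests probe access, while the unprobed portion shows background. If the ribosomal probe labels only vegetative cells, that time tells you nothing about heterocyst expression.

6. Confirm any apparent shutdown by RT-qPCR, since measuring extracted RNA does not depend on labeling intact cells. If your heterocysts are dark after one day, keep the culture going and sample to at least 48 hours.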